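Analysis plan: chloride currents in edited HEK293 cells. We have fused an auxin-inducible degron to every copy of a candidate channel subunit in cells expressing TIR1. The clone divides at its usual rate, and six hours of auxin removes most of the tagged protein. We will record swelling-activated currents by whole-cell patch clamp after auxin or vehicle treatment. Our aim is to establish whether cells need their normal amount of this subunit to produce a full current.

We will also record from unedited parental cells, with and without auxin, on the same days. The tag or auxin-independent degradation could weaken the current in vehicle-treated cells without slowing division, and a defect shared by both treatments cancels from their ratio.

Using current density in pA/pF at a fixed voltage, we will calculate these quantities in order, with confidence intervals:

1. The baseline is B = edited with vehicle / parent with vehicle.
2. The depletion effect is W = edited with auxin / edited with vehicle.
3. The fraction of normal current remaining is B × W, provided auxin leaves the parent unaffected.

If B is near one, W can be read as usual. If B is low and W is near one, we will report an impaired clone in which further depletion had no detectable effect. That outcome cannot show that normal subunit levels are unnecessary. We will investigate it with independent clones, tagged cells lacking TIR1 and an antibody against the native subunit. Any flat result will be followed by a knockout.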